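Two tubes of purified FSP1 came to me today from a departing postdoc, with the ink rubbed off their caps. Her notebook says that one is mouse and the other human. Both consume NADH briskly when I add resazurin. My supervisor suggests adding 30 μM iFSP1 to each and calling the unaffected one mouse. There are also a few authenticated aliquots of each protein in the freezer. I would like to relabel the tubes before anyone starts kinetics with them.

I doubt either tube will be unaffected. Although iFSP1 spares mouse FSP1 in cells, it inhibits the isolated protein in this reaction, with an IC50 around 13 μM against 0.33 μM for human. The suggested dose would remove about two thirds of the mouse activity, and I might conclude that neither tube was mouse.

What I need is a dose between the two curves. I will run the authenticated aliquots across 0.01–100 μM, as far as the compound dissolves, keeping the substrates constant. After blank correction and normalization to solvent, I will fit each to 1/[1 + ([I]/IC50)^h]. Multiplying the two IC50 values and taking the square root gives my test dose, likely about 2 μM. There, mouse should keep roughly 85% of its rate and human roughly 15%.

Those expectations rest on one laboratory's values, so repeat runs of my references will set the actual cutoffs. I will test the unknowns beside them, provided the reference ranges stay separate. A tube that falls between goes for intact mass.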